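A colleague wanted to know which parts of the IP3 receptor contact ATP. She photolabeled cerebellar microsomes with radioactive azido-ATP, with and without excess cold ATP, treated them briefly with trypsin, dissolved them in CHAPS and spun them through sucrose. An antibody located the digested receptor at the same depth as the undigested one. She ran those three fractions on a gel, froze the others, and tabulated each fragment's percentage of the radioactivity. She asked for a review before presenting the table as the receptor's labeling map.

The table describes the label recovered in three fractions, which may be only part of the receptor's label. A nicked complex can release a whole domain in detergent and leave it near the top of the tube. The unchanged peak offers little reassurance. At constant shape and density, sedimentation scales roughly as mass to the two-thirds power, so losing an eighth of the mass slows a complex by only about 8%. Evidence for such shedding is thin, but she can check her own receptor as follows.

1. Assemble matched gradients of undigested material and of digests labeled with and without cold ATP.

2. Run every fraction and the pellet on gels, recording radioactivity and stain. Her antibody follows only pieces bearing its epitope.

3. Identify competable bands at every depth by mass spectrometry or N-terminal sequencing. This matters most, because a receptor fragment could lie among pieces of the calcium pump, whose labeling ATP also blocks.

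4. Measure each fragment wherever it lies. Its specific labeling per unit protein is the label-to-stain ratio without competitor minus the ratio with competitor.

5. For the percentage table, instead sum each receptor fragment's competable counts across the gradient, correcting for the proportion loaded. If released regions hold a fraction f of the label, her percentages for retained regions must be multiplied by (1 − f).

6. Compare the total with the label in undigested receptor. Also label and digest purified receptor and load it straight onto a gel. Labeled bands seen there but absent from the peak suggest shedding, although purification can change labeling and cleavage.

7. Map labeled and unlabeled fragments together, grouping precursors with products and treating ends estimated from mobility as approximate.

Until then, the heading should read "label recovered in the peak." Even the full map will not give affinity or site number, since crosslinking efficiency varies and distant regions can line one pocket.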